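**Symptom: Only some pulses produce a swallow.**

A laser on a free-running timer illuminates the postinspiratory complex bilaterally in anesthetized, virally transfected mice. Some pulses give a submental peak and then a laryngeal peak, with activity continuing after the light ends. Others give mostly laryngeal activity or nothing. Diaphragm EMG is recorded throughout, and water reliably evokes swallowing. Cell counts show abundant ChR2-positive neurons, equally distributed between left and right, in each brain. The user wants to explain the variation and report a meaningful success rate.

Sort the trials by where the pulse fell in the breathing cycle. Stimulation is most likely to evoke a swallow during inspiration and early postinspiration. A free-running timer also places pulses late in expiration, when failures are common even in a good preparation.

Mixed outcomes would need a different treatment if the opsin were scarce and concentrated on one side. Such animals may show bursts on both channels that peak larynx first, end within the pulse, and lengthen with longer pulses. Although the cause is unsettled, those events need a class of their own. The abundant, symmetric labeling here excludes that circumstance, so use the standard three outcomes.

1. Mark inspiratory onsets on the diaphragm trace. Calculate phase as the time from the latest onset to the pulse, divided by the length of the preceding undisturbed breath.
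2. Group the pulses into phase bins, keeping the same boundaries for all mice.
3. Consult the water trials for each animal's normal muscle sequence.
4. Label a response as a swallow if it follows that sequence and finishes on its own after a short pulse. Accept events that are smaller or briefer than the water response.
5. Label activity that is chiefly laryngeal and follows the light as laryngeal activation. Label quiet trials as no response, and set aside unreadable traces for review.
6. Within each bin, divide the number of swallows by the number of pulses. Do this for each mouse before averaging, and check that pulse lengths are similarly represented across bins.
7. Report the probability curve with trial counts. Collect more trials in future sessions if any part of the cycle is poorly sampled.

Successes that cluster around inspiration and just after it indicate normal behavior, and the injections need no adjustment. If later experiments require more dependable swallowing, trigger the laser from the diaphragm signal so that pulses arrive in that window.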